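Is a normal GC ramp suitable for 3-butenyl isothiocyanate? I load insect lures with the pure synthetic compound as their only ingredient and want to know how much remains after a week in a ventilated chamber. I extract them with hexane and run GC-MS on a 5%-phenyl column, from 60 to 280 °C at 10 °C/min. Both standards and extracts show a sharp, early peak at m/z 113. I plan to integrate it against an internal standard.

Yes, use that ramp and integrate that peak. This compound can mislead you when a sample contains sulforaphane, which produces it on heating. Breakdown in the inlet then adds to the early peak, while breakdown in the column creates a later hump and calls for holding the oven at 150 °C. Your lures were loaded only with the synthetic compound, so there is no sulforaphane to decompose.

Add a fixed amount of internal standard to every extraction and calibrant. Build a curve of area ratio against concentration that covers both fresh and depleted lures, and verify identity by retention time and spectrum. Extract an unloaded lure to check for interference and several freshly loaded ones to establish recovery and the starting amount. Keep the vials capped and avoid evaporating the extracts, because the analyte is volatile.

Convert each concentration to mass using the extract volume. The percentage remaining is 100 × the mass from an aged lure / the mean mass from fresh lures.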